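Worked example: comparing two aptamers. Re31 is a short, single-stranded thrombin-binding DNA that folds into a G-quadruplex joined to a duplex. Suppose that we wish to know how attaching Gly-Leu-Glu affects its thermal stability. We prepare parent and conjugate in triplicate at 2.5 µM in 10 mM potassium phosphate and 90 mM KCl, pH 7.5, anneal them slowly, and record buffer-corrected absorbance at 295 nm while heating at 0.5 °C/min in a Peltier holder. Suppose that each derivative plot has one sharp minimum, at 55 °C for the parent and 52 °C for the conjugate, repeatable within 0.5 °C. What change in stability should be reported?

I first want to know what is melting. Absorbance at 295 nm falls as a G-quadruplex unfolds, so a minimum in the derivative is the expected signature. Gly-Leu-Glu has no aromatic side chain to contribute at that wavelength, and both samples have the same strand concentration and potassium content.

My main question is whether the heating outruns the molecules. If unfolding lagged, the apparent melting temperatures would be too high, and repeatability would not reveal it. To explain the gap, though, the parent would have to lag about 3 °C more than the conjugate, which at 0.5 °C/min means an extra six minutes. Delays like that occur with multistranded or very stable, slowly rearranging quadruplexes. A short, intramolecular fold of the thrombin aptamer type should relax within seconds or so near its midpoint, giving a lag of roughly a tenth of a degree or less. Slow annealing and low concentration also favour the monomer, and any thermal lag in the holder is shared. A cooling curve would confirm reversibility, but I have no reason to expect enough hysteresis to matter.

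I also wonder whether the duplex could melt separately and be overlooked. This wavelength mainly reports the quadruplex, so I cannot assign an independent duplex melting temperature. However, each curve has one sharp transition, and I am comparing the same structural signal in both molecules. The difference is also six times the stated repeatability.

I would report that attaching Gly-Leu-Glu lowers the melting temperature of Re31 by about 3 °C, from 55 to 52 °C, with each value repeatable within 0.5 °C. This is a modest thermal destabilisation, measured at 295 nm with 2.5 µM aptamer in 10 mM potassium phosphate and 90 mM KCl at pH 7.5.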